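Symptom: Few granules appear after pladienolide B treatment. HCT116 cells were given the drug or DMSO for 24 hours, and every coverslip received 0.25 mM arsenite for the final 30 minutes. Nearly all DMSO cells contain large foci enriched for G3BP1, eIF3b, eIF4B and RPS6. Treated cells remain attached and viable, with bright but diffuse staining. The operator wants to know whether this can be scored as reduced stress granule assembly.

Assessment: Yes, score it as it appears. Imaging after splicing inhibition misleads when unstressed cultures are compared, because the controls have no granules to lose and any drug-induced G3BP1 puncta may be different assemblies. Here both groups received arsenite. The controls responded with foci containing initiation factors and a small ribosomal subunit protein, as canonical granules should, so there is a real response against which to measure a fall.

Action: Carry on with the ordinary comparison.

1. Acquire both groups with identical settings, choosing fields from the nuclear channel.
2. Apply one size and intensity threshold throughout, with sample identities hidden.
3. Calculate the percentage of granule-positive cells in each independent experiment.
4. Measure the area of any remaining granules, keeping these values nested within experiments for statistics.

Reporting: State that pladienolide B pretreatment reduces arsenite-induced stress granule assembly in these cells at this dose and time. That is the expected direction for a splicing inhibitor, and the bright, diffuse signal gives no reason to repeat the staining.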